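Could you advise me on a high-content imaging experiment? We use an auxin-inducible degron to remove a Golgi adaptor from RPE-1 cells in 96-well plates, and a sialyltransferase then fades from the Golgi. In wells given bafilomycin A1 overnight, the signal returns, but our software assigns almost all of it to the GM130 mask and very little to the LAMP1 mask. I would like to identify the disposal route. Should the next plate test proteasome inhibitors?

Scoring these wells as negative for lysosomal delivery could discard the right answer. Bafilomycin also disrupts Golgi acidification, and long exposure can apparently trap an enzyme there that would otherwise reach lysosomes. This block is inferred from localization and varies between cell lines, so test the destination biochemically first.

Scale up to dishes, with and without auxin, omitting bafilomycin. Split each condition, leaving half without inhibitors and giving half E64d, leupeptin and pepstatin A for the final 24 hours. This pairing matters because digestion can erase the evidence of arrival.

To collect lysosomes, feed dextran-coated magnetite for 24 hours, chase for 24 hours, homogenize without detergent and pass the postnuclear supernatant through a magnetic column. Time auxin addition so that the enzyme is lost during the inhibitor window. Check for Golgi and endoplasmic reticulum carryover.

Blot for the enzyme, keeping small fragments that your imager may miss, and normalize to LAMP1. An auxin-dependent gain, even one visible only with inhibitors, supports lysosomal delivery. Finding none leaves the route open.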